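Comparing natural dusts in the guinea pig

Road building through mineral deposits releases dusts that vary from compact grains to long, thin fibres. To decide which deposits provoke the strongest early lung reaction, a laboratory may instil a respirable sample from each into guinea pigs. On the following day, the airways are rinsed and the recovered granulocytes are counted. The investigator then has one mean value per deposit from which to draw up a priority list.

Such a value reflects both how many cells entered the lung and how readily they came out. Fibrous dust can produce cellular aggregates and congested patches that may yield little to a rinse. A severely inflamed lung can consequently return fewer granulocytes than a moderately inflamed one.

A sound design therefore reserves animals in every group, including vehicle and short- and long-fibre controls, for histology at the same dose and hour. Their lungs are never rinsed. They are instilled with 10% formalin, and each lobe is sectioned at 4 μm and stained with haematoxylin and eosin. An observer unaware of treatment grades infiltrates, early granulomas and interstitial thickening against preset criteria.

The list is built from grades and counts together. Agreement supports an order, whereas extensive lesions with an unremarkable count leave that dust tied or unplaced, with both values reported. Only a dust low on both is considered weakly inflammatory.

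The bias is poorly documented even in mice, so counts cannot be adjusted for it. Comparing the two readouts reveals whether it operates in another species.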